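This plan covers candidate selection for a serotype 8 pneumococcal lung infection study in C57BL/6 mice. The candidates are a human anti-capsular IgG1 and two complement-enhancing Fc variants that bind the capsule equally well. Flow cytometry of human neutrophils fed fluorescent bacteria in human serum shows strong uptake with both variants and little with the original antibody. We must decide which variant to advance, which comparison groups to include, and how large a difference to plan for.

The primary selection data will be titrations in 2.5% C57BL/6 serum with human neutrophils. Human serum alone may underrate the original antibody, which could recruit mouse complement well enough to protect, leaving the study too small to separate the groups.

Parallel titrations in 2.5% human serum depleted of IgG and IgM will indicate clinical promise, with finalists confirmed in 5% normal human serum. Each serum will have no-antibody and irrelevant IgG1 controls, plus all candidates in a heat-inactivated aliquot (56°C, 30 minutes). Only uptake lost on heating will be attributed to complement.

Advantage is defined within each serum as original-antibody concentration divided by variant concentration at equal mean fluorescence. Unreached levels yield lower bounds, and curves will remain unnormalized. A smaller advantage in mouse serum will lower our assumed effect size.

Mouse serum is not a validated dose predictor, so the original antibody will be an active treatment at one and three times the variant's dose. Bacteremia and survival will be analyzed by sex. Lung counts at 24 hours are secondary because they may miss differences.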